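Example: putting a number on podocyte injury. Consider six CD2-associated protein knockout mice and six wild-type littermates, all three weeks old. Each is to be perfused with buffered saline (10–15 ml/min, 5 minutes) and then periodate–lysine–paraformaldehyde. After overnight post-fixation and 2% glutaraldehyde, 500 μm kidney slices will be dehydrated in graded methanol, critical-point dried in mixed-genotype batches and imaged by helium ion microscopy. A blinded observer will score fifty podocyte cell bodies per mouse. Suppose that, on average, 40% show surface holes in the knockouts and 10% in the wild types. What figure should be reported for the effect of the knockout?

Let's start with what else could make a hole. Perfusion at this rate is brisk for a three-week-old mouse, and methanol dehydration and drying can damage membranes. But both genotypes get the same treatment and share drying batches, so the wild types tell us that preparation alone marks at most about 10% of normal cells. That is far short of 40%.

Could we be overcorrecting by simply subtracting? If background holes arise independently, some fall on cells that are already affected, and the adjusted figure is 30 divided by 90, or about 33%. That barely changes the picture.

We might also wonder whether knockout cells tear more easily during processing. To explain the whole gap, the same handling would have to damage them four times as often. Nothing here points to that, and such fragility would itself be a consequence of the knockout, although it would change what we could say about holes in the living animal.

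So we report an increase of 30 percentage points in podocyte cell bodies with surface holes, 40% versus 10%, or fourfold, in kidneys prepared this way. The confidence interval should come from the six mice per group.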